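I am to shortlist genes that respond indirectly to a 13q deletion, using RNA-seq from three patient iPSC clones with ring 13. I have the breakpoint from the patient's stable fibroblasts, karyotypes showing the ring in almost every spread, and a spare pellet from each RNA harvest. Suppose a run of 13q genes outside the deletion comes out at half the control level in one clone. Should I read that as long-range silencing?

Before I call anything silenced, I need to know how many copies were there to be transcribed. In iPSCs, a ring chromosome can acquire losses and gains although the fibroblasts are stable and the spreads keep showing a ring. Sibling clones can differ, and banding can greatly understate the change. My assumption of two copies outside the deletion is therefore untested.

I'll extract DNA from all three spare pellets, since those represent the cells that gave the RNA, and run a CGH + SNP array on each. I'll read each against the fibroblast profile and at least 25–50 banded metaphases. With a calibrated signal and a two-copy reference, a segment's log2 ratio L gives its mean copy number as 2 × 2^L.

If that run of genes sits near L = −1, it averages one copy, which could account for the halved expression without any silencing. If it sits near zero, a regulatory explanation is worth pursuing. I'll label each clone from its own array first, and leave off the shortlist any gene whose drop is explained by copy number.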